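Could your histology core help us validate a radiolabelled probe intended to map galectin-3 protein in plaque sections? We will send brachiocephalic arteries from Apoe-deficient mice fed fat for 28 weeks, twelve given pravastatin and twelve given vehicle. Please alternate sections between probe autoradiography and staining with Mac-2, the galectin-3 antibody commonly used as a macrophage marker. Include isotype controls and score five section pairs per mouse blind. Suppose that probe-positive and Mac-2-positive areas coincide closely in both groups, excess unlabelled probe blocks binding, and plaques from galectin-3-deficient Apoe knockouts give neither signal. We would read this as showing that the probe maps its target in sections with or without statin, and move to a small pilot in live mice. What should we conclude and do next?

Let's see whether anything could make that agreement misleading. Mac-2 is usually treated as a macrophage marker, and other plaque cells, including altered smooth muscle cells, can express galectin-3. That would matter if you were claiming to count macrophages. Your claim concerns galectin-3 protein, though, and that is the antigen Mac-2 recognises, so it is the appropriate comparator.

Could pravastatin upset the comparison? It might change galectin-3 expression or its relationship to macrophage content. But both methods should follow the protein wherever it goes, and you are examining their agreement within each treatment group. A drug effect that seriously disrupted probe binding should appear as a mismatch, which your supposed result lacks.

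Then there is nonspecific sticking. Advanced plaques contain lipid and necrotic material that could retain both reagents in the same places. Competition by unlabelled probe shows saturable binding, though by itself it would not identify the target. The knockout plaques supply that missing evidence, because plaque is present and both signals vanish without galectin-3. They also argue strongly against binding to another galectin, while the isotypes address antibody background.

Adjacent sections are not identical, and autoradiography has coarser resolution than staining. Those limits would hamper a claim about individual cells, but you are comparing areas, with five blindly scored pairs from each of twelve mice per group. Differences between sections would mostly weaken agreement anyway.

What remains unknown is whether injected probe reaches the plaque and clears from blood well enough to give contrast. Sections cannot settle that, and it is what the live pilot is for.

So I would be confident in your reading: with those results, the probe maps galectin-3 in these plaque sections with or without pravastatin. Send the arteries, we can run the comparison as specified, and if it comes out that way, move on to the small pilot.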